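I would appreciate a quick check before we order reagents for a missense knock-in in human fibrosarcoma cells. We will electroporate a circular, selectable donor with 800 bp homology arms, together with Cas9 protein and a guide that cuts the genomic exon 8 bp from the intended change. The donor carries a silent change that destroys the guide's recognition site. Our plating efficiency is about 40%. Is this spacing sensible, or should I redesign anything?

Keep the cut close to your edit and proceed as planned. Spacing an edit about 1 kb from the break, and cleaving the plasmid inside the cell, are precautions for donors cut within their homology while the chromosome stays intact. There, nearby edits are often lost and pre-cutting can reduce integration. Your Cas9 cuts the chromosome, and the donor serves as an intact repair template. Incorporation is generally best near that genomic break, so 8 bp is a good choice. Select as usual, check both junctions and sequence the edit.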